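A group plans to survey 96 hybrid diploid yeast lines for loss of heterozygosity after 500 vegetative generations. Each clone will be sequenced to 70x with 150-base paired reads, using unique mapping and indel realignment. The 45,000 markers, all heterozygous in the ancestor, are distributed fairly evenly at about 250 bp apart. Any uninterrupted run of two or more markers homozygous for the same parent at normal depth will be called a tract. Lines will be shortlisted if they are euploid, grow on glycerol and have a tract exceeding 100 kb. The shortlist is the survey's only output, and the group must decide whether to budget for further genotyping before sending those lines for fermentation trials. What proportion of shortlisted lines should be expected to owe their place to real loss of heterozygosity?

My first worry is the two-marker rule. With 45,000 × 96 = 4,320,000 genotypes, some errors are likely, and neighboring markers can share a read pair or a misalignment. Some very short tracts could therefore be false.

But the shortlist requires more than 100 kb, which means roughly 100,000 / 250 = 400 consecutive markers, all homozygous for the same parent. I need to ask what could fake that.

Sampling cannot plausibly do it, because at 70x, missing one allele is extremely unlikely even at a single marker. Mapping bias and indels act locally, whereas this tract spans hundreds of read lengths, and the same markers were heterozygous in the ancestor. Could two bad markers flank an enormous gap? The fairly even spacing disposes of that.

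Next I consider a deletion or a lost chromosome. Either would halve the depth, so the normal-depth and euploidy requirements exclude them. Losing one homolog and duplicating the other would pass, but that is real loss of heterozygosity. A stray parental culture would be homozygous at every marker, which would be obvious in the existing data.

Might real tracts be so rare that even a tiny error rate dominates? I doubt it. Mitotic crossovers and break-induced replication readily produce homozygosity extending to a telomere, and 500 generations give them ample opportunity. Growth on glycerol simply selects respiring lines and cannot manufacture a tract.

The more credible error runs the other way, since one false heterozygous call could split a real tract and leave it below the threshold. That might cost a line its place, but would not put a false one on the list.

I expect essentially 100% of the shortlisted lines to owe their place to real loss of heterozygosity, most likely every one, and I am highly confident of that. I would send them to fermentation trials without budgeting for further genotyping.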